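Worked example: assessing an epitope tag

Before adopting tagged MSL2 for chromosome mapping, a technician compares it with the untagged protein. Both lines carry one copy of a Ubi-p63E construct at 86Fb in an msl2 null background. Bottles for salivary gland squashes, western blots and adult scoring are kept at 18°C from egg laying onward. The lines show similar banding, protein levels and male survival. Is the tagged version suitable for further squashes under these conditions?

Yes, provided the estimates are precise enough to exclude a difference that would matter. The usual side-by-side analysis applies.

Additional work is needed when cool-grown larvae supply the chromosomes and animals grown at 25°C supply the functional data. Protein made from Ubi-p63E can be more abundant at 18°C, as with jointly expressed MSL1 and MSL2 at 86Fb, reversing the pattern familiar from GAL4/UAS. Two assays of one genotype may then examine different doses.

In this example, all three measurements come from 18°C bottles, and the planned mapping will too. Site and copy number also match. There is no temperature difference to account for, and a second rearing at 25°C would add nothing to this decision.

Score coded slides for X-specific banding, treating larvae rather than individual nuclei as the sampled units. Normalize western signals to a loading control within the linear range. Express male survival relative to an appropriate sibling class, and compare lines across independent bottles. If the differences are acceptably small, adopt the tagged line and record the conditions under which it was validated.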